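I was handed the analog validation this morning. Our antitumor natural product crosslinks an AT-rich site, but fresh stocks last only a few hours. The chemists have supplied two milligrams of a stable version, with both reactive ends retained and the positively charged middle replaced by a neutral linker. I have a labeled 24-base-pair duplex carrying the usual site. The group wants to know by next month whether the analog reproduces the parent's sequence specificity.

I should first ask what that middle did at each site. A cationic hydrogen-bond donor is drawn to the electronegative AT-rich minor groove and clashes with guanine amino groups. Removing it could cost binding at the usual site while opening GC sites. Those changes need not stop at a tie, because the remaining scaffold has preferences too. My one duplex could therefore make a reactive analog look dead.

I will design matched duplexes with one candidate site each, since overlapping sites inflate yield. I need GC substitutions at central, reacting and flanking positions, both singly and doubly, because one may be tolerated where two are not.

Both compounds go across the whole panel, in the same buffer and at the same pH if possible. If I cannot isolate usable parent, I will use the producing bacteria alongside an isogenic nonproducer.

Next I will find each agent's best substrate and use it to set a subsaturating exposure. From denaturing gels, I will calculate crosslinked intensity divided by the sum of crosslinked and uncrosslinked intensities. Effective doses differ, so I will rank duplexes within each agent and then compare the orders.

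A lane without a crosslink band could still contain adducts on one strand. I will map reacting bases by heat depurination, piperidine cleavage and fragment mass spectrometry, including those apparently negative samples. I will also check the intact crosslinked duplex's added mass against the proposed product, although that cannot separate isomers.

I will approve the analog only if rankings and reaction sites match, including where the parent fails. I should not assume reversal, since the precedent is slim and structural reasoning explains GC tolerance better than GC preference. If the order does flip, I must consider pH and cyclized forms in the stock before blaming the linker alone.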